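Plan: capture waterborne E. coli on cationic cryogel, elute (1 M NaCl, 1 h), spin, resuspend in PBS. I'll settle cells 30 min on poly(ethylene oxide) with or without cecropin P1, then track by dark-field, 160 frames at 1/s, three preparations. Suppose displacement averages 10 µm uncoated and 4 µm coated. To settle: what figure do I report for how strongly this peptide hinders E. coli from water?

I would report that cecropin P1 reduces mean displacement by about 60% relative to uncoated poly(ethylene oxide), from 10 µm to 4 µm over roughly 160 s. That is a coated-to-uncoated ratio of 0.4. I'll calculate the ratio separately for each preparation and give the mean and spread with n = 3, since the preparations are the independent replicates.

Could the salt elution have produced this figure by injuring the cells or changing their surfaces? An hour in 1 M NaCl will draw water out of E. coli and can stall swimming, but the cells generally tolerate it and rehydrate within minutes of returning to ordinary salt levels. Sodium chloride releases them by screening charge, and that screening is reversed once they are spun down and resuspended in PBS. It should leave the negatively charged lipopolysaccharide that the peptide binds largely in place. The cells also get 30 min in PBS before tracking starts, and both surfaces receive the same suspension, so a general slowing cannot create the difference between them.

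Any lingering loss of swimming would matter more if the measurement depended on swimming. As a rough estimate, a bacterium diffusing near a surface at 0.2 µm²/s wanders about 10 µm in 160 s, whereas a swimmer can cover that in a second. The uncoated value therefore fits freely drifting cells, and the drop to 4 µm reflects the peptide surface restraining them. I see no reason to change the elution or correct the number.

The entry will read: "Cecropin P1 coating reduced the mean displacement of cryogel-recovered E. coli in PBS by 60% (4 versus 10 µm; 160 frames at 1 frame/s; three preparations)."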